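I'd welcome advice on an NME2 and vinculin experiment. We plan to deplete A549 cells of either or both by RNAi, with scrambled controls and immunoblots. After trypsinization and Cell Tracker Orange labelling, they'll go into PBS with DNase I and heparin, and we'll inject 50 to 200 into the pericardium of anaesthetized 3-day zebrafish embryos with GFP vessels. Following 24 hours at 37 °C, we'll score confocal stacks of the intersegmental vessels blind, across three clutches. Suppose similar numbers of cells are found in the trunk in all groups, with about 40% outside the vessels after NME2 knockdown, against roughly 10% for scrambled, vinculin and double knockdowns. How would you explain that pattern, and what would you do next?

The readout is orange fluorescence lying outside a GFP-outlined vessel, so anything that puts dye there could pass for extravasation. Injection could force cells into tissue, but such cells would lie around the pericardium and yolk, far from the intersegmental vessels, which are reached mainly through the circulation. Handling, or vascular stress at a temperature as warm for zebrafish as 37 °C, would also affect all groups alike. If NME2 had no effect, all four should show a similar background. Passive displacement might contribute to the shared 10%, but it would have to quadruple in just one group to explain the result. Similar trunk counts also argue against unequal delivery.

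Dye can also persist in fragments of dead cells or in macrophages that have eaten them. To produce this pattern, NME2 loss would have to cause considerable death that vinculin loss reverses, with the debris mistaken for whole cells and total counts unchanged. That is unlikely, and confocal stacks allow scoring to be restricted to intact objects of A549 size.

Vinculin depletion might simply disable movement, masking any invasive stimulus. Vinculin knockdown alone matches scrambled cells and trunk arrival is preserved, which argues against gross incapacity, although 10% may be near the assay floor. This limits claims about direct regulation without undermining the requirement for vinculin.

The best explanation is that NME2 restrains extravasation, and that the extra escape after its loss depends on vinculin, plausibly because NME2 normally keeps vinculin expression down. The immunoblots should be examined for a rise in vinculin after NME2 loss and for equal NME2 depletion in single and double knockdowns. The next steps are rescue with RNAi-resistant NME2, restoration of vinculin in the double knockdown, and vinculin overexpression alone to test sufficiency. Vinculin mRNA and promoter occupancy measurements would address regulation, and a mouse lung colonization assay would show whether the extra escape produces metastases.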